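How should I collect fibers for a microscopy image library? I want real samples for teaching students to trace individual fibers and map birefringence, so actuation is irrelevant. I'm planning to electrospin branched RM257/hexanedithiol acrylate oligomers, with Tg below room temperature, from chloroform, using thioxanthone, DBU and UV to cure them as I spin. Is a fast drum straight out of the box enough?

Add an infrared lamp and get the drum surface to roughly 50 °C. You need traceable fibers and oriented mesogens, and warming improves both with your recipe, compared with the same fast drum left cool. Quicker curing could be the reason, though that is unproven.

Split one solution between lamp-on and lamp-off runs with all other settings fixed. Wash the mats in dichloromethane, then compare outlines by electron microscopy and orientation between crossed polarizers. Ease the temperature down if heating looks worse. If it doesn't, collect your library samples warm.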